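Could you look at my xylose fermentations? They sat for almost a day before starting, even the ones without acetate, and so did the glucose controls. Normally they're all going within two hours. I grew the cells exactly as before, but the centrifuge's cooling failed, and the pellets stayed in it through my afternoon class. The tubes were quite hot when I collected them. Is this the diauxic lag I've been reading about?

No, this is almost certainly heat damage from the centrifuge. Diauxic lag is the pause when cells finish one sugar and switch to another, so it wouldn't delay your glucose controls. Hours in a hot, packed pellet probably killed many cells and stressed the rest, and the survivors needed a day to recover and multiply.

Repeat with fresh cultures, grown as before. Spin for about five minutes at 3,000 × g, then resuspend and inoculate straight away. Yeast tolerate a short spin at room temperature, so any centrifuge that stays cool to the touch will do. If class gets in the way, leave the cultures shaking and harvest afterward, or better, time them so they reach the usual density when you're free.

If you have any of the original suspension, stain it with methylene blue beside fresh cells. Many blue cells would support heat killing, whereas OD won't tell you, because dead cells still scatter light. Otherwise, a normal two-hour start on the repeat is confirmation enough. Should the lag persist, make fresh medium and check its pH and the incubator temperature.

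Leave this run out of your rate and yield comparisons, and don't reuse its cells. Do report the cooling fault before someone else loses their samples.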